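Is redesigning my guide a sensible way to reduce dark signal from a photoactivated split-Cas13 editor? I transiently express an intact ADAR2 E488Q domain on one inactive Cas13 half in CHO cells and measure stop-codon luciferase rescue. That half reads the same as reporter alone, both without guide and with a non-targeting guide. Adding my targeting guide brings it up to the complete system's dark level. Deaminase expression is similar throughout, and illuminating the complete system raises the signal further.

Signal like this arises when a guide anneals to the reporter and creates a duplex that ADAR2 can edit without assembled Cas13. Your readings fit that route, so yes, redesign the guide.

Guide changes disappoint when an overexpressed hyperactive deaminase repairs the reporter unaided, which is often the main leak in these editors. You would then compare deaminase variants first. However, your deaminase half without guide sits at the reporter baseline, so that source is negligible here. The second half adds nothing in darkness either, which gives you no reason to move the split.

Keep the enzyme and make a panel of spacer lengths and mismatch positions. Test each guide in the complete system in light and darkness, normalizing to a control luciferase on the reporter plasmid. Include long spacers, because shorter ones may lose induced editing along with background. Choose the highest light-to-dark ratio that still provides enough editing.

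Finally, sequence RT-PCR products from the best candidate under both conditions. Editing is the guanosine peak divided by the combined adenosine and guanosine peaks.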